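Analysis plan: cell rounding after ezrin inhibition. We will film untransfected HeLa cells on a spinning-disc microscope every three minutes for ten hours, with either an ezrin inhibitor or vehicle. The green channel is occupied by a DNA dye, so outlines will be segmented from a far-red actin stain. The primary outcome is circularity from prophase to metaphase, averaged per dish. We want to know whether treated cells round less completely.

Each outline comes from a probe bound to the cortex that shapes the cell, so the stain can change the outcome. SiR-actin binds tightly and stabilises filaments. In HeLa cells, even 100 nM for six hours can cause aggregates and blebs, and with verapamil blebs can appear within an hour. Since circularity is 4π × area / perimeter², a perimeter lengthened by 10% at constant area would lower it by 17%, mimicking poor rounding.

We will therefore use SiR-XActin, a different compound that binds about 100 times more weakly and labels evenly. Cells will receive 1 µM at 37°C two hours before filming, without verapamil or washing. All treatment media will contain the probe.

The supporting evidence is largely qualitative and comes from the developers, so a twelve-hour pilot will compare circularity and blebbing in stained and solvent-only cells by transmitted light. We will also inspect the fluorescence for aggregates and thickened fibres. Brief polar blebbing in anaphase is acceptable, but blebbing throughout rounding will prompt a retest at 0.5 µM. Normal division timing alone will not validate the stain.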